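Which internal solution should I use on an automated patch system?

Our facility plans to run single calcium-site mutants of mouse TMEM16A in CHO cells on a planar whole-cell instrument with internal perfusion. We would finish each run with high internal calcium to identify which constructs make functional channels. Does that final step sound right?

A calcium-site mutant can be silent in high calcium and still open in cadmium, normally a far weaker activator. Mouse TMEM16A D734R does this in inside-out HEK 293 patches at +60 mV, so your final step could reject functional constructs. Transfer to automated whole-cell recording is unproven, so start with cadmium and confirm that it opens wildtype on your instrument. Perfuse internally with 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES, pH 7.2, without chelators, at +60 mV. Leave nonresponders unclassified, and count constructs that either ion opens as functional.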